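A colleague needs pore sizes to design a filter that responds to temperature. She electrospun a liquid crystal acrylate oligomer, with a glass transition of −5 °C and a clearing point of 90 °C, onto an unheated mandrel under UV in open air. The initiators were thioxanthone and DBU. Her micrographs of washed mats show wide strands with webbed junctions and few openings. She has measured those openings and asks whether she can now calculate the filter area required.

Remake the mat before sizing the filter, because those openings probably reflect strands merging before they cured. Hold the mandrel surface near 50 °C during spinning. Although a cold surface would slow flow, only crosslinking permanently fixes such soft material, and warmth seems to speed gelation more than it speeds spreading. Molecular alignment can improve too. The size of the benefit is unknown, so make an unheated control, rinse both mats in dichloromethane, and inspect them by electron and polarized microscopy. Take your pore sizes from a mat with distinct, aligned fibers.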